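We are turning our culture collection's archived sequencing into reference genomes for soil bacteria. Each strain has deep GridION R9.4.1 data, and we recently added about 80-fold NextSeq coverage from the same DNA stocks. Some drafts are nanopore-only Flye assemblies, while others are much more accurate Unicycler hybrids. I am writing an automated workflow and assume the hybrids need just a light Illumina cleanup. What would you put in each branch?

Send both kinds of draft through the same branch, and they should reach similar accuracy. Look up the basecaller used for each archived run, select the corresponding medaka model, and run medaka once. Follow it with four NextPolish iterations using the NextSeq reads.

The hybrids benefit too, because an Illumina cleanup tends to strand a few dozen errors. The likely reason is that short reads cannot tell repeat copies apart. Medaka trades these stubborn errors for a far larger number of easy ones, mostly indels in homopolymers. A hybrid may briefly carry a couple of thousand errors and then emerge from NextPolish with fewer than ten.

Build the workflow around that behavior. It must not revert to the draft when quality drops after medaka, and it must not export a genome if NextPolish fails. Have it flag thin or uneven NextSeq coverage, where the added indels may persist.

The advantage has not been established across soil species. Before processing everything, finish a few hybrids with medaka switched on and off, and judge the differing sites against the long and short reads.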